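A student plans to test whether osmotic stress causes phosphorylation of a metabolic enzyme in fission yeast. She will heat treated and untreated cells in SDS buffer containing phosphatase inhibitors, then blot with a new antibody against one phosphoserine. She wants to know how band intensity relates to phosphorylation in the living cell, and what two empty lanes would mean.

The natural first move is to divide the phospho signal by total enzyme and read zero as unphosphorylated. But consider how a band arises. Within the linear range,

signal = P × R × A,

where P is the phosphorylated enzyme originally in the cells sampled, R is the fraction reaching the membrane in recognizable form, and A is the antibody's response. Any factor near zero empties the lane, and total enzyme does not measure R.

R can be tiny. Budding yeast Cdc34 shows phosphoserine 97 after glass-bead lysis, but none after hot SDS extraction, despite fluoride and EDTA. A fission yeast site could behave similarly.

To isolate R, hold P and A fixed. Divide one stressed culture, heat half in SDS, and bead-beat half in cold buffer with inhibitors, leaving it unheated. Blot equal protein together for phosphorylated and total enzyme. A specific band confined to the bead extract exposes an extraction loss. Two blanks call for testing A with a phosphorylated standard.

She should interpret empty lanes only after making this comparison.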